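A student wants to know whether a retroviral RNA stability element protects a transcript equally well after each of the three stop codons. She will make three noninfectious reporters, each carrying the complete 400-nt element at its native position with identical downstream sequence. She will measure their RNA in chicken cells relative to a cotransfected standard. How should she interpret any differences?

RNA levels from this element fall when its 3' end is partly trimmed, yet return to near normal when a whole flanking hairpin is removed.

**1. When does that behaviour mislead an experimenter?**

It misleads someone who infers a boundary from a run of failed truncations. The missing RNA looks necessary although a shorter construct works without it. Such mapping calls for cutting beyond the entire neighbouring structure.

**2. Does her comparison carry that risk?**

It does not, because every reporter contains all 400 nt. The element's position, its downstream junction and its spacing are constant, and she is drawing no boundary. Further deletions would tell her nothing about how the complete element performs after each codon.

**3. What should she measure and conclude?**

She should divide each reporter's signal by the cotransfected standard in replicate transfections. A matching element-free control for each codon shows the unprotected level. A reproducible difference in protection can then be assigned to the codon. She should proceed with her three reporters and compare them directly.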